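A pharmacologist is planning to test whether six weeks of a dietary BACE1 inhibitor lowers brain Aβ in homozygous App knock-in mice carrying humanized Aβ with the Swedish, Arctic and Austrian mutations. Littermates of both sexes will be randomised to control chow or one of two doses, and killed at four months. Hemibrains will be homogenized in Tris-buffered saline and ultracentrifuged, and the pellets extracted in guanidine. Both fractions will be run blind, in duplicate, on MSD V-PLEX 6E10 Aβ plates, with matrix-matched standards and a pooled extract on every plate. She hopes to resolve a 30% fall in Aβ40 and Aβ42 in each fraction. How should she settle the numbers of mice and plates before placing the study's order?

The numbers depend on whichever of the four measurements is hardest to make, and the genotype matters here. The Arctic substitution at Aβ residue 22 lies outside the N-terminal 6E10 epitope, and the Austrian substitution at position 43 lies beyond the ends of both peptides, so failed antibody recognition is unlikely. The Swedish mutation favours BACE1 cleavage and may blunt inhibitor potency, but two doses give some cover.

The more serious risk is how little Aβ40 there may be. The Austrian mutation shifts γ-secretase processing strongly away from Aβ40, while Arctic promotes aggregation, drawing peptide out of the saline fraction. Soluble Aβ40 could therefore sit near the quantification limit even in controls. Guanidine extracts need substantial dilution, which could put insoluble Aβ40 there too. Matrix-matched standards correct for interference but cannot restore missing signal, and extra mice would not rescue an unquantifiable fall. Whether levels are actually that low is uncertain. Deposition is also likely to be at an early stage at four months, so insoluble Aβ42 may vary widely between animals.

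An intact epitope shows that an antibody can bind, which leaves open whether another would read scarce peptide better. The alternative V-PLEX detector, 4G8, spans residue 22 and looks worse on paper. Only experimental results suggest that it may nevertheless be more sensitive in such brains, as no argument from the mutations would predict it. Support for that ranking is slight and the size of the gain is unknown, so her own extracts should decide.

She should prepare about eight untreated four-month-old homozygotes of both sexes, pool part of each fraction, and run the same dilution series on one 4G8 plate and one 6E10 plate. The order goes to whichever stays linear and quantifiable furthest down the series, with room for a 30% fall in each peptide. The individual brains, measured on that kit, then supply the variance. A 30% coefficient of variation in the noisiest endpoint implies about 14 mice per group and four plates, while 50% implies about 35 and six.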